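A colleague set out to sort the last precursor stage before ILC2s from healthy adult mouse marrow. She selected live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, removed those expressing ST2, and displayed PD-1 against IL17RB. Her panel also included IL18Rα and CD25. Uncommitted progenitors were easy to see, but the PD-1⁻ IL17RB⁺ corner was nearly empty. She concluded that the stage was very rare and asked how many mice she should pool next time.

She should reanalyse her files before using more animals. Her α4β7 gate suits uncommitted progenitors, which explains why they looked normal. However, cells turn α4β7 down as they turn IL17RB on, so she probably rejected much of her target before reaching the final plot.

The repair is to delete that gate. From live, single Lin⁻ CD127⁺ CD135⁻ cells, she should choose the ST2⁻ IL18Rα⁺ population and then its PD-1⁻ IL17RB⁺ subset, drawing the limits from fluorescence-minus-one controls. Applying her old α4β7 threshold to this subset will show how much it cost her.

She should resist narrowing the sort to IL18Rα-low cells, because committed precursors keep this receptor until after ST2 appears. Her choice of ST2 to remove ILC2s was sound. Roughly one ILC2 in twenty lacks CD25, so relying on CD25 would contaminate a population this small.

Evidence for this stage order is still limited, and she should test the sorted cells. After five days on OP9-DL1 stroma with 20 ng/ml IL-7 and 50 ng/ml SCF, most progeny should be CD25⁺ ICOS-high ILC2s.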